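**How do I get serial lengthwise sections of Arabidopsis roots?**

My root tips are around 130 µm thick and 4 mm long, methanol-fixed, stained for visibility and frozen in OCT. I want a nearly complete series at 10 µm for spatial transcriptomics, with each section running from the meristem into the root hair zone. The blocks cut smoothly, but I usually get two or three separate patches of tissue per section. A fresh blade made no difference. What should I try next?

Those patches suggest that the root froze bowed and weaves through the cutting plane. No adjustment of the block can straighten it. Even a straight root of that size loses about half its full-length sections to one degree of tilt.

Give it a flat support made by your own cryostat. Freeze some OCT on a chuck and section until the cut surface is larger than the root. Clamp the head angle, mark how the chuck sits, and preserve both.

Next, excavate the root in the cold, clearing away as much old medium as possible. Set it on the cut surface and let it soften only until its whole length touches. Top it with a little chilled OCT and freeze straight away, before the support melts. Back off the head, remount at your mark and wait for the temperature to stabilize. Collect as soon as tissue shows, because you have only about 13 sections.

The evidence is modest and comes from fixed worms, so check RNA integrity in spare roots with and without re-embedding first.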